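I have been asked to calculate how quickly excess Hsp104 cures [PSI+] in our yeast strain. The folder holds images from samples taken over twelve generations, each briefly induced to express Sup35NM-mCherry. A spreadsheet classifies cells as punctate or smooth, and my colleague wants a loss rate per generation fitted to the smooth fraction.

That fit assumes smooth means cured. With this mCherry fusion, though, cells that retain [PSI+] usually look smooth too, probably because soluble cleavage products keep glowing. I would be counting reporter failure as prion loss, so these counts cannot give me a rate.

I will ask for the time course to be rescored with Sup35NM-GFP or Sup35NM-TagRFP-T, alongside identically induced [PSI+] and [psi-][pin-] controls. Only once that construct shows existing foci in the known positive will I count smooth cells as cured and fit the curve.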